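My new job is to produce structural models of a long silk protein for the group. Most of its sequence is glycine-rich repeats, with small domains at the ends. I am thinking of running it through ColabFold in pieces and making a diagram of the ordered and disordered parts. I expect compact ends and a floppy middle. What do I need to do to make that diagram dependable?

I should rerun any poorly covered repeats with Jackhmmer before I mark them as disordered. The default MMseqs2 search leaves glycine-rich silk repeats almost unaligned, so I could get my floppy middle whether or not it is real. With silkworm fibroin's N-terminal and first repeat domains, Jackhmmer gives a far deeper alignment and the repeats form a consistent, low-confidence β-solenoid.

For a different silk, I need to confirm the effect on one fragment. I will keep it below 1,000 residues, with whole domains and unmasked repeats, and merge Jackhmmer hits from UniRef90, small BFD and MGnify. Filters of 50% coverage and 20% identity are a reasonable start. Then I will predict from each search with the same settings and plot non-gap depth beside pLDDT for every residue.

I must not overread a tidy fold either. The extra hits may share only composition, and matching runs show only reproducibility. My diagram will give each domain's search, depth and pLDDT, leave uncovered repeats unassigned, and mark any recurring fold as a candidate for diffraction or NMR testing.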